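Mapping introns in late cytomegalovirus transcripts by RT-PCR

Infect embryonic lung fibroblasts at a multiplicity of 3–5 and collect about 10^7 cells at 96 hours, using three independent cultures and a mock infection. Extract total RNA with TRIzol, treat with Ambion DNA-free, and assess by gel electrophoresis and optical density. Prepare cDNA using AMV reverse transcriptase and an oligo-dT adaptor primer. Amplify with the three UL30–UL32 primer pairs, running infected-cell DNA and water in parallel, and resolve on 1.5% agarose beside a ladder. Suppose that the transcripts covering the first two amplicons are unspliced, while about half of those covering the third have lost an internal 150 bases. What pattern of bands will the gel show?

By 96 hours, an infected fibroblast is making abundant late transcripts and holds thousands of viral genomes. TRIzol stops splicing and inactivates nucleases almost at once, so each RNA keeps the form it had at harvest. Polyadenylated transcripts are then copied whether or not they have lost the intron.

A viral DNA molecule could follow them and give a product identical to unspliced cDNA. However, it must first escape partitioning away from the aqueous phase and then survive DNase. Traces may manage this, but they would only add to the genome-length bands you already expect. To hide the spliced product, DNA would have to outnumber the cDNA roughly tenfold or more, which is unlikely for expressed late genes after both steps. A reaction without reverse transcriptase would document this, since the water control cannot.

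During PCR, the shorter template may copy slightly faster, and in late cycles a spliced strand may pair with an unspliced one. These effects can shift intensities or add a faint heteroduplex band, but should not erase either main product.

Expect the first two primer pairs each to give one cDNA band, level with the corresponding infected-cell DNA product. The third should give two bands of broadly similar brightness, one level with the DNA product and one 150 bp smaller, readily resolved on 1.5% agarose at ordinary amplicon sizes. The DNA lanes should show only the full-length products, the mock and water lanes should have no specific bands, and all three cultures should agree.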